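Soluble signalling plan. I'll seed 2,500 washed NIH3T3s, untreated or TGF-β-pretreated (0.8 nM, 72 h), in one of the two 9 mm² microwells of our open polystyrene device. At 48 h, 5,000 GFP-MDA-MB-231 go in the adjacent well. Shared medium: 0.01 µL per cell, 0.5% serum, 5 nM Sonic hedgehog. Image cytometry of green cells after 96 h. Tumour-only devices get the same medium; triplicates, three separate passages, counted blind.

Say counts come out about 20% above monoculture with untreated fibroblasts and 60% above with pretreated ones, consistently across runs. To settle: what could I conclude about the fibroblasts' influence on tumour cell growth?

Let's start with what we count: green cells still attached after 96 hours. Fibroblasts have no GFP, so even a few wandering across would not inflate that number. It does combine division, survival and attachment, so we are measuring net accumulation. If fibroblasts had no influence, we would expect all three arms to match.

Could the tiny culture produce the difference by itself? At 0.01 µL per cell we have 100,000 cells per mL, an ordinary culture ratio, and roughly 75 µL in a coculture. The tumour cells start at about 56,000 per cm², which is fairly dense, but crowding would tend to compress a gain. Evaporation and surface effects apply to every arm, and they would have to track fibroblast pretreatment across runs to explain our pattern. We should read "same medium" as the same total volume too, since giving monocultures only 50 µL could blur the modest 20% gain. The comparison between the two cocultures is matched either way.

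Could we be seeing leftover TGF-β? We start at 0.8 nM, wash the cells, move only 2,500 of them and wait another 48 hours. Even a rough thousandfold dilution through washing and seeding leaves less than a picomolar, which is an implausible source of this much extra growth. Anything the fibroblasts then secrete themselves is part of the effect we want to measure.

So we can conclude that fibroblasts increase tumour cell numbers through the shared medium, consistent with soluble signalling, and that TGF-β pretreatment strengthens this effect, giving about a third more tumour cells than untreated fibroblasts do (1.6/1.2). That holds per fibroblast seeded, in 0.5% serum with 5 nM Sonic hedgehog. We have not identified the mediator, separated proliferation from survival, or shown that hedgehog is required, since every arm receives it.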